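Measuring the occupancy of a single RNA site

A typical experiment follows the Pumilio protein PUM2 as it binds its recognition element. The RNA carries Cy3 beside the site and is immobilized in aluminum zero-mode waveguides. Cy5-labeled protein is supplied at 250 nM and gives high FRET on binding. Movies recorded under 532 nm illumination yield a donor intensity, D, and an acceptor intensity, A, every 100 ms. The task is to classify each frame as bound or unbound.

Classify frames by M = A × (D − D0)², where D0 is the molecule's own unbound donor intensity, and set one threshold per trace.

The reason is that labeled protein adheres to waveguide surfaces. It contributes a fluctuating acceptor signal, even when only the donor laser is on, which constant background subtraction cannot remove. The familiar efficiency, A/(A + D), rises with this signal. Since quenching by aluminum may hold true binding to 0.5–0.6, a stray contribution near 0.4 × D0 reaches the midpoint cutoff and inflates occupancy. Adhering protein leaves the donor unchanged, however, so M stays near zero until specific binding lowers D.

1. Correct both channels for background and bleed-through. Acceptor drift beside a steady donor indicates sticking. Where acceptor baselines are flat, a midpoint efficiency cutoff is adequate.
2. Exclude donor blinks and bleaching, in which D falls past its bound level to background. Do not rely on total intensity, which sticking raises.
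3. Estimate D0 as the median of the upper donor plateau in each trace. The brightest frame would overestimate it.
4. Calculate M for all remaining frames.
5. Place the threshold between the baseline and the clearly anticorrelated events, and call higher frames bound. Begin at one eighth to one quarter of the bound level, the calculated value for a half-occupied frame, if this exceeds the noise. Never pool raw values across wells, because M varies with the cube of brightness.

Support for the method is limited to example traces from one protein–RNA system, so verify the assignments. Events should open and close with opposing steps, and acceptor-only excursions should remain unbound. A nonbinding mutant element with 250 nM labeled PUM2 should yield essentially no events. For simple binding, association rates should follow concentration while bound lifetimes hold steady.

M needs a stable D0 and a distinct donor drop. It can overlook low-FRET complexes and must never be converted to distance.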